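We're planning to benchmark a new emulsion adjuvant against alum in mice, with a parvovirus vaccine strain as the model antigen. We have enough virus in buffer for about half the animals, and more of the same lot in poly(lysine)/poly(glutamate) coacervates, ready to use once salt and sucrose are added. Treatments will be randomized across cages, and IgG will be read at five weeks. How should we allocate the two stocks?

Best answer: Cage effects are the usual objection, and your randomization deals with them. Look instead at the assumption that two supplies of one ingredient are interchangeable when one brings other substances with it. If those substances handicap the benchmark, anything compared with it looks better than it is.

Your benchmark is alum, and the extras are charged polypeptides and release solution. The chains possibly block epitopes or compete for the mineral surface, though nobody has pinned down the cause. Put that stock in the alum arm and you could credit the emulsion with an advantage it lacks. Pooling the stocks is no sure fix, because the effect may differ between adjuvants.

Expect virus from these coacervates to give less IgG with alum than free virus, even if it has never been heated and retains all its infectivity. The polypeptides are a likely source of interference, whatever polycations do elsewhere. Use never-encapsulated virus in both arms, obtaining more if necessary. If you must use both stocks, divide each equally between the adjuvants at matched antigen doses, analyze the four groups separately, and rest your adjuvant claim on the free-virus pair.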